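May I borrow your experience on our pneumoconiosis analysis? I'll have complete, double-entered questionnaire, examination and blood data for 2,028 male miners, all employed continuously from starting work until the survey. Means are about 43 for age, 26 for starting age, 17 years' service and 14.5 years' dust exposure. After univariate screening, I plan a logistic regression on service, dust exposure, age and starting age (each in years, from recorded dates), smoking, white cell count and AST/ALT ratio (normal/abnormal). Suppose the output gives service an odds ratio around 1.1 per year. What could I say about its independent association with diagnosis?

An adjusted odds ratio relies on one predictor being able to vary while the others stay fixed. In a workforce with career breaks, men of the same age and starting age can have different lengths of service. Your miners were employed continuously, so service equals age minus starting age for every man, as the means reflect: 43 − 26 = 17.

That is exact collinearity, which no sample size can overcome. You could add any amount to the service and starting-age coefficients, subtract it from the age coefficient, and get identical predictions. Your software will either drop a term or, if rounding slightly breaks the identity, estimate their separate effects from rounding noise. If it drops age, a respectable-looking service odds ratio will include the effect of being a year older. Univariate screening won't reveal this dependency.

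Dust duration probably also tracks service closely, but that is a lesser problem. The average gap is 2.5 years, and provided it varies among men, the two can be separated, though perhaps imprecisely. With dust duration fixed, however, extra service means extra years in nominally non-dusty work.

You therefore couldn't describe 1.1 as an association independent of all those covariates. Refit with at most two of age, starting age and service, chosen beforehand. If dust is the real question, I would use dust duration, age and smoking. If you keep service and age, report that longer service, equivalently an earlier start, is associated with diagnosis among men of the same age, using the refitted estimate.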